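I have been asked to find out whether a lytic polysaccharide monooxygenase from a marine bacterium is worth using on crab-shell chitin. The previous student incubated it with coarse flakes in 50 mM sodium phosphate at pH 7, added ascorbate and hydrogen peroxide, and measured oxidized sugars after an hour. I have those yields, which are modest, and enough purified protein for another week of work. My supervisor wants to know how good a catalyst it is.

Each yield arises from three processes. Ascorbate reduces the copper, the reduced enzyme makes roughly twenty cuts before needing reduction again, and meanwhile some enzyme dies. Phosphate can slow reduction about tenfold and hasten inactivation in some LPMOs, so an endpoint cannot tell me whether the protein itself is poor.

I will compare phosphate, MOPS and Bis-Tris at matched pH and temperature, starting with 100 µM ascorbate and 50–100 µM peroxide. Rapidly quenched time courses will give me initial rate and total turnover separately. If a curve levels off with peroxide left, I will add fresh enzyme, since renewed consumption indicates inactivation.

Slow reduction should cost product only when re-reduction becomes limiting. My coarse flakes make that plausible, because unbound enzyme is readily reoxidized by peroxide. I will vary chitin and ascorbate (25–800 µM) separately and look for a buffer gap that widens as either falls.

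The evidence covers very few enzymes, and mine may be indifferent to phosphate. I will test it instead of scaling up the old yields.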